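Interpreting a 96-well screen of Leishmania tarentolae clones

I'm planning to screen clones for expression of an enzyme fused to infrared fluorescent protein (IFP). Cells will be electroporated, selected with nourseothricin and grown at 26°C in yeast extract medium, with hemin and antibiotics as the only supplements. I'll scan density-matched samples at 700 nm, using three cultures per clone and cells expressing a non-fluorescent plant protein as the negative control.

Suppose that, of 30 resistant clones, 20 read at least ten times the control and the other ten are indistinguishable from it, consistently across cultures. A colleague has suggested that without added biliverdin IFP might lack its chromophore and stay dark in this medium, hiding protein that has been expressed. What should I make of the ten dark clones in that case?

Your colleague is right that IFP needs biliverdin, but your twenty bright clones would test that concern directly. They carry the same fusion, grow in the same medium and read at least ten times the control, so enough chromophore is available without supplementation, presumably derived from the hemin. A shortage could cap the brightest signals, but it wouldn't leave a third of the clones at background. Those ten would need their own defect in obtaining chromophore, which is unlikely in so many clones from one parental line.

A more plausible issue is that nourseothricin selects only for the resistance marker. Clones can survive with a truncated or rearranged construct, or with one that expresses the fusion poorly. Their consistency across density-matched cultures fits that kind of stable difference.

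I would treat the ten as making little or no intact, functional fusion, and take the best of the twenty forward, checking for full-length protein and enzyme activity. You don't need to add biliverdin or repeat the screen. If you want to know why the dark clones failed, PCR across the cassette and a blot of a few beside a bright clone would help, but your selection needn't wait for that.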